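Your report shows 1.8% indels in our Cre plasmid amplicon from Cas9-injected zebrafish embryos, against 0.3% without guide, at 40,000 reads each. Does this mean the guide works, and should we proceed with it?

The guide probably cuts, and if your DNA came from whole embryos, 1.8% may badly understate it. Plasmid left in the cytoplasm probably escapes editing but still amplifies. I'd keep the guide and run one comparison before committing fish to it. A sixfold rise, about 720 reads against 120, is well beyond read-sampling noise, although one sample per condition says nothing about variation between injections or PCRs.

Look first at the allele table. Real editing gives a variety of indels at the cut, 3 bp upstream of the PAM, that are scarce in the control. Single-base changes in a homopolymer, or the same alleles in both samples, suggest an artefact.

If the pattern is right, the low figure most likely reflects the assay. The size of the dilution is unknown, and cut copies that are degraded never get sequenced, so 1.8% does not predict efficiency at a genomic Cre insertion. Poor delivery or a weak guide are the other possibilities.

If you have a Cre line, inject its embryos and sequence eight to twelve individually, looking for indels in over half the reads. Otherwise, repeat with 5 to 10 pg of plasmid injected separately from the Cas9 and guide complex (about 3 fmol, or twice a genomic screening dose), using three pools per guide, two other Cre guides and a tyr control. At 24 hours, homogenise 20 dechorionated embryos per pool on ice, pellet the nuclei and spin them twice through 1 M sucrose before extracting DNA. More editing in the nuclei than in the first supernatant would confirm dilution. Poor pigment loss at 2 dpf would point to delivery. If the tyr fish are pale, proceed with the best two Cre guides, dropping this one if it clearly trails.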